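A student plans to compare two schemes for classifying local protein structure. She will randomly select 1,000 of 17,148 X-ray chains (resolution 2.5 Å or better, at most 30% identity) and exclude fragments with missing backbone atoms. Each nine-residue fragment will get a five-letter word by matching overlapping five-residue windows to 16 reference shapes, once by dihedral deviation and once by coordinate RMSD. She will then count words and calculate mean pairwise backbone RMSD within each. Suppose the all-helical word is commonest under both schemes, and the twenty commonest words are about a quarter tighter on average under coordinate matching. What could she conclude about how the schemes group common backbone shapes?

A nine-residue fragment contains five overlapping five-residue windows, each of which supplies one letter. Dihedral matching chooses the reference with the closest backbone angles, whereas coordinate matching chooses the one whose atoms superimpose best. These can disagree, because small angular differences can accumulate into a large displacement, while large changes in neighbouring angles can compensate and leave the chain's path almost unchanged. Mean pairwise RMSD then measures how similar in space the fragments sharing a word are.

Might the result be an accident of drawing only 1,000 chains? At roughly 200 to 250 residues each, they provide on the order of 200,000 fragments. Overlapping fragments are not independent, but the chains are randomly chosen and share little sequence identity, and common words will recur in hundreds of them. Both schemes also classify exactly the same fragments. Another draw might reorder rare words or near ties, but it is very unlikely to displace the helix or erase a difference of a quarter across the twenty commonest words.

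She can conclude that both schemes identify the regular α-helix as the commonest local shape, and that coordinate matching groups common backbone shapes into more spatially compact classes, with about 25% lower mean pairwise RMSD. That direction is expected, since coordinate matching assigns letters by the same kind of distance used to judge the words. Its words are therefore the more precise descriptions of a common fragment's three-dimensional shape.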